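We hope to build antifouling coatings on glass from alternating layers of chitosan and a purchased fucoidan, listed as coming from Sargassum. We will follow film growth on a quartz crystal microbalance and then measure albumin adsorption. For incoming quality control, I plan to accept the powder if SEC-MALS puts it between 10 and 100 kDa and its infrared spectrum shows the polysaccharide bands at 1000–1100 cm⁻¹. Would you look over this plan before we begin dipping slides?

Your layers depend on negative charge, yet neither acceptance test measures sulfate. A powder sold as fucoidan can give about 10 kDa and those bands while containing almost no sulfur, no detectable fucose and only mannitol as a detectable sugar. That is known for one ApexBio product. Whether it extends to Sargassum products is unsettled, so start with the same checks on your lot.

Examine the dry powder by ATR-FTIR and turn it away if there is no sulfate band at 1210–1260 cm⁻¹. A band alone won't exclude glucose-rich material, so also heat 10 mg in 2 M trifluoroacetic acid for 2 hours at 120 °C, dry it, redissolve it and run HPAEC-PAD against standards that include mannitol. From combustion data, calculate 2.25 × (%S/%C), which estimates sulfates per six-carbon sugar if all sulfur is bound sulfate.

Fucose-rich Laminaria japonica and Undaria pinnatifida products approach one sulfate per sugar, whereas glucose-rich material can have a tenth. Use those as guides, since your species may differ. Begin dipping once fucose is a major sugar and sulfate is substantial.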